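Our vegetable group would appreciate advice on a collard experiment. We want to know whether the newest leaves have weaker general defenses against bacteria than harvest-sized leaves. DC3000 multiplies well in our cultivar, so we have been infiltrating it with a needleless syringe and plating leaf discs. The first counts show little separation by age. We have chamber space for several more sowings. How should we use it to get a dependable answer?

Add an existing coronatine-deficient (cor−) DC3000 strain to every sowing, alongside its wild-type parent, and judge basal resistance primarily from the mutant. With wild type alone, a real difference can vanish entirely. Arabidopsis leaves can hold equal wild-type populations at both ages, yet permit more cor− growth when young. Coronatine probably hides the difference by suppressing salicylic acid defenses after entry, although that mechanism is unproven.

The evidence is not uniform across labs, and some virulent pathogens reveal age effects perfectly well. Running the two strains is how you find out which applies to collards.

Devote the first sowing to a pilot, since the conditions below are borrowed from Arabidopsis. Use it to gauge the effect size, set replication, and stage the leaves. You want young adult leaves with cell division continuing over most of the blade, which a cyclin B1 marker can help establish. Pair them with fully grown, nonsenescent leaves on the same plants. Skip the intermediate ones that are just enlarging.

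Suspend each strain in 10 mM MgCl₂ at OD600 0.0002, infiltrate, and plate some discs immediately to confirm comparable starting populations. Two days later, gather eight samples from each of the four groups, making each sample from four discs cut from different leaves. Do this with three independent sowings.

Convert the counts to log₁₀ CFU/cm². Within each strain, subtract the mature average from the young average and calculate a confidence interval. Then test the interaction between age and strain. A positive gap with cor− that shrinks to about zero with wild type means your older leaves have added resistance that wild type breaks through. Should you also want to know their susceptibility to ordinary DC3000, the wild-type numbers answer that.

Finally, spray spare plants with water or the salicylic acid analogue benzothiadiazole at 50 µM, and quantify PR1 expression a day later. Greater induction in mature leaves would give you independent support.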